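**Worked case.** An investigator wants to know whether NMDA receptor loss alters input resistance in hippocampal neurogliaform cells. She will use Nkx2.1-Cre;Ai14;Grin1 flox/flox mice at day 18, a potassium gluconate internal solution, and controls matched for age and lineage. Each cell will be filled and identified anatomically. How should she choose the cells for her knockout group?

The obvious worry, that other interneuron types will slip in, is answered by the anatomical identification.

A subtler issue is letting a label vouch for a deletion. This misleads when many labelled cells retain function and dilute the effect. Under Htr3A-Cre, only about a quarter of labelled neurogliaform cells lose all synaptic NMDA current, and half keep NMDA/AMPA ratios above 1, so each must be classified and the escapers used as controls.

Penetrance depends on the driver, however, and hers is Nkx2.1-Cre, which gives nearly complete loss with this allele in these cells. There is no substantial escaping group to separate. She should patch red cells, include all the healthy neurogliaform ones, and compare them as one group with her controls.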